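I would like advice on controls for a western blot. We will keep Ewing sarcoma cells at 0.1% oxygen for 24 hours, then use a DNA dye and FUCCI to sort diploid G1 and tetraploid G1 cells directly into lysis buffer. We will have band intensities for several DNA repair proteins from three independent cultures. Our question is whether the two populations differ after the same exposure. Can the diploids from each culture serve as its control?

Yes, they can. Diploids sorted after severe hypoxia become a doubtful reference when they are grown on. In one Ewing sarcoma line, their nuclei are normal at first and enlarged 6–10 passages later, which is why expansion experiments need never-exposed diploids. Your cells land in lysis buffer. Whether that enlargement comes from delayed conversion, from overgrowth by a few polyploid cells or from something else, it has no opportunity to develop in a lysate.

The sibling diploids also match your tetraploids in oxygen history, handling and cell cycle phase, which is just what your question requires.

Gate on live single cells, and use the reporter to keep diploid G2/M cells out of the tetraploid G1 gate, as their DNA content is identical. Collect both fractions in the same session, load equal amounts of protein, and run each pair on one gel. Normalise the bands to total protein and calculate a tetraploid-to-diploid ratio for each independent culture. Go ahead with the exposed diploids as your control.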